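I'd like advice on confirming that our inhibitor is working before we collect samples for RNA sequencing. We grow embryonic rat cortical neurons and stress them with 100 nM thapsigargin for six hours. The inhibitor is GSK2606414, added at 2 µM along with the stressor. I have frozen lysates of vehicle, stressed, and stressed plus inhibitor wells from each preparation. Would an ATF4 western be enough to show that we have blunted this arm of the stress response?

Yes, run the western. ATF4 becomes a doubtful guide when these neurons receive ISRIB, which can partly restore their translation while sparing ATF4, despite suppressing it in non-neuronal cells. Findings on that vary among labs, so check translation too if you ever switch drugs. Your compound inhibits PERK itself and does suppress neuronal ATF4. Put all three conditions on one gel, normalize to total protein, and confirm that thapsigargin induced the band. A strong reduction with inhibitor across your preparations is the confirmation you need.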